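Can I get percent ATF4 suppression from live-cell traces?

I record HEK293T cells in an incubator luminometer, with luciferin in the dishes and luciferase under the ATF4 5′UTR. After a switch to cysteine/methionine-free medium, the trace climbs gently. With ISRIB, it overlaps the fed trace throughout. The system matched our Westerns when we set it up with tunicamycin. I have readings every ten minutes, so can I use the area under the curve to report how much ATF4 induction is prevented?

An ATF4 5′UTR reporter can be fully suppressed by ISRIB during this starvation while endogenous ATF4 is only partly reduced. Frequent readings cannot fix that, and neither can agreement under tunicamycin. The reporter responds weakly to starvation and misses ATF4's own transcription and turnover, although the actual cause of the mismatch is unknown.

Choose a time on your trace and harvest parallel dishes for an ATF4 Western right then. Include fed, starved and tunicamycin dishes, all with and without drug. A blocked tunicamycin response tells you the ISRIB works.

Look at fold induction before normalizing, since your gentle climb offers little room to detect a leftover response. Then work out (stressed − stressed with drug)/(stressed − fed) once for light at that time and once for band intensity. Distrust either result if its denominator is near the dish-to-dish noise. Publish both, and use the Western for your ATF4 claim.

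The evidence covers just one line and dose, and timing may contribute, so measure the gap in your setup.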